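It is easy to misread "the same network layer best matches this brain region in two groups of listeners" as proof that the layer is uniquely right. Regression, which reweights the network's features, and similarity analysis, which doesn't, can each reliably choose a different layer. Stability under one procedure says little about stability across procedures.

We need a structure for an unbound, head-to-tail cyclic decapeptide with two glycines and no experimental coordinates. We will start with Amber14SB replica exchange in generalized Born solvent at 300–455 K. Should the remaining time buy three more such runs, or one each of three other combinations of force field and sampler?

| Part | Brain mapping | Peptide |
|---|---|---|
| Renewed | Listeners | Trajectories |
| Unchanged | Metric | Barriers and temperatures |
| Overtrusted | Best layer | Largest cluster |

Neighbouring ψ angles in a ring may have to flip simultaneously, and 455 K can be insufficient. Identical protocols can therefore agree on a wrong backbone through no fault of the solvent model.

Choose the varied combinations. Brain metrics are compared side by side, but these runs can be merged, because spurious basins tend to be peculiar to a protocol and the native basin tends to be shared. The evidence comes mostly from rigid peptides.

Run both Amber14SB and Amber96 with replica exchange (eight 1 μs replicas) and with simulated tempering (10 μs, 300–500 K). Remove the first tenth, merge equal numbers of 300 K frames, align and cluster them, and report the biggest cluster's centroid.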